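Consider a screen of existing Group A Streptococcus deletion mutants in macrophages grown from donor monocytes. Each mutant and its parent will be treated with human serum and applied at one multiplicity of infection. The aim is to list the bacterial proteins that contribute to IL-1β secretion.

Ingestion must be measured strain by strain. THP-1 macrophages engulf one streptolysin O mutant in excess, and opsonization nearly abolishes its cytokine deficit, whereas an M1 protein mutant can enter normally. For donor cells, assay IL-1β and plate antibiotic-protected bacteria, early and at harvest, with and without serum. Greater entry need not mean greater secretion: opsonized Francisella enters human macrophages far more readily but elicits less IL-1β. Interpret mutants with matching loads and survival directly, and retest the rest beside their parent at matched loads or under a verified uptake block.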